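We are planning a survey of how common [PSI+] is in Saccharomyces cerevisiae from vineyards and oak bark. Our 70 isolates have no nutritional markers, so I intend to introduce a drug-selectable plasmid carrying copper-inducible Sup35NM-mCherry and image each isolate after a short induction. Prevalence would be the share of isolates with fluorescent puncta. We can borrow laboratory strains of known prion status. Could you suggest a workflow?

Replace mCherry with GFP before you transform the collection. Across strain backgrounds and prion variants, overexpressed Sup35NM-mCherry usually stays diffuse in [PSI+] cells. Your survey could miss most carriers and end up describing which strains happen to display that tag. Finding a few punctate isolates would not validate it, because an occasional strain does show mCherry foci fairly often. Nor would functional tests, which the fusion passes.

First, establish the assay with Sup35NM-GFP in the borrowed [PSI+] and [psi-][pin-] strains. With the CUP1 promoter, 50 µM copper sulfate works. You want clear foci in the first and diffuse signal in the second.

Second, if you must image in red, use Sup35NM-TagRFP-T with a Leu-Asp linker. Its GFP-like foci are documented by images in only one background, which matters for a diverse collection. Run it beside GFP, and accept it only if it shows foci about as often in the positive and stays diffuse in the negative. If neither shows foci, check the induction and the control's status. Expect either fusion to increase toxicity in carriers.

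Third, induce the controls with every batch under identical conditions, matching backgrounds where you can. Compare each isolate's fraction of cells with foci against theirs.

Fourth, include a [psi-][PIN+] strain. Both recommended fusions induce new [PSI+] in such cells. Rings point to new aggregation, but new aggregates can also be dots, so a punctate isolate did not necessarily carry the prion in the field.

Fifth, confirm candidates independently in uninduced cells. If you can introduce a suitable nonsense marker, test whether suppression is lost after three passages on 4 mM guanidine hydrochloride. Report those you cannot confirm as candidates.

Run the survey with GFP, and count an isolate as negative only when that batch's positive control shows clear foci. Retest any isolate seen only with mCherry before it enters the estimate.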